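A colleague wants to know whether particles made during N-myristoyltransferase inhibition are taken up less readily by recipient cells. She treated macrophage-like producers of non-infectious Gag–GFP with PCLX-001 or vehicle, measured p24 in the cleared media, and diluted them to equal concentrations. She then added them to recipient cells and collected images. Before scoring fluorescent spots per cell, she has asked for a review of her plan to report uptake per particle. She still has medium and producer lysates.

The comparison requires equal particle inputs, and matching p24 does not provide them. ELISA detects soluble Gag too. When myristoylation is inhibited, total p24 can climb roughly threefold while particles become undetectable, apparently because unassembled Gag still leaves the cells. She may have diluted most heavily the sample with almost no particles. Fewer spots would then look like poor uptake when there was little to take up.

She should establish the inputs before scoring anything.

1. Confirm that the dose reduces incorporation of a clickable myristate analog and preserves viability. Dying producers also spill Gag.
2. Clear each medium at 3,000 g for 10 minutes. Keep an aliquot for ELISA and record it as total supernatant p24.
3. Centrifuge the remainder through 20% sucrose at roughly 120,000 g for one hour at 4°C, keeping the upper layer.
4. Blot equal proportions of the pellets for Gag, and blot the producer lysates.
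5. Calculate treated divided by matched vehicle for total, pelleted and cellular Gag. A higher total with a lower pellet and steady cellular level points to blocked assembly with soluble release.
6. If the treated pellet is empty, spike a treated sample with vehicle supernatant and spin again. A restored band shows that particles would have been recovered.
7. Treat a vehicle sample with 1% NP-40 before spinning. Loss of the band shows that pelleting depends on membranes.
8. If both conditions yield measurable particles, repeat the uptake experiment with resuspended pellets matched for Gag. If the treated pellet remains empty, report that particle production was undetectable and that uptake per particle cannot be determined at this dose.

The threefold estimate comes from one engineered line, so she cannot use it as a correction factor. Soluble release is also inferred, and she can test it by assaying the saved upper layer.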